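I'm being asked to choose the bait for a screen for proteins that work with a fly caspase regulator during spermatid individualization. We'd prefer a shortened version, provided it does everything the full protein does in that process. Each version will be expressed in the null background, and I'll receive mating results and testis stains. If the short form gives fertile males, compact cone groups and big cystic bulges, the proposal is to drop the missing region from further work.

What stands out is that dropping the region assumes normal individualization, yet nothing I'll receive shows a finished cyst in enough detail. A fertile line with coordinated cones and large bulges can have only about half its cysts normal. That's known from one mutant, so I can't say how likely it is here. If it applies, though, we could discard a region whose partners we want to find.

I'll still start with the stains: phalloidin for cones and active DRICE for bulges, with AXO49 to outline the bulges if DRICE gives no signal. Scattered cones, or shrunken or missing bulges and waste bags, would already count against the short form.

If it passes, the deciding work is electron microscopy, with the full-length rescue as its matched control. I'll rear both at 25°C, dissect at two to four days, and section at least two to three testes apiece.

I must avoid immature cysts, where shared cytoplasm is expected, so I'll pick those lying centrally with differentiated mitochondrial derivatives. That still lets in cysts that are running late or were cut ahead of their cones. They can pass for failures, which is why both genotypes get exactly the same selection and scoring.

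My sheet needs two columns. One records whether every one of the 64 spermatids has a membrane to itself. The other records leftover cytoplasm, since large fingers of it can survive enclosure.

If the short form is clearly worse in either column, I'll choose full-length bait, however well the males breed. If it isn't, I'll recommend the short form, attaching the counts and explaining that I detected no large defect and would need more males to exclude a small one. Should sectioning be unavailable, I can vouch only for fertility and cone appearance, and the region stays in the bait.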